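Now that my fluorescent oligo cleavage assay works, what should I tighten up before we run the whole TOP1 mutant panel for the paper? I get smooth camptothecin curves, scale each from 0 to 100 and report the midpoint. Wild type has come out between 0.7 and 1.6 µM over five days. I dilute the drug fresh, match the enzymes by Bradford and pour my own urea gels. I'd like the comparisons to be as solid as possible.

The main change is to stop scaling each curve from 0 to 100. A mutant that traps a fifth as much DNA as wild type can have the same midpoint, or even a lower one, so scaling can erase the resistance you're looking for. Calculate cleaved signal as a fraction of the lane total, and report each enzyme's drug-free baseline, plateau above that baseline and EC50. Call a mutant sensitive only if both plateau and EC50 are preserved. You can reanalyse your existing gels this way. If a curve is nearly flat or doesn't level off, report cleavage at a fixed concentration instead of an unreliable midpoint.

Next, back up the Bradford, which also counts contaminants and dead enzyme. Check full-length protein on a Coomassie gel and measure drug-free activity by relaxation or suicide-substrate cleavage. Compare at equal full-length protein with activity reported alongside, in a range where signal is proportional to enzyme. Confirm important mutants with a second preparation.

Your roughly twofold spread in wild type is ordinary, and fresh dilutions and homemade gels are fine. Run wild type alongside every set and report same-day plateau and EC50 ratios with confidence intervals from at least three independent days, analysing EC50s on a log scale. Keep DMSO constant and make dilutions in it, because camptothecin's lactone opens in neutral buffer.

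Before the full panel, try wild type against a known resistant mutant, such as N722S, and confirm that cleavage has levelled off by your chosen stop time.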